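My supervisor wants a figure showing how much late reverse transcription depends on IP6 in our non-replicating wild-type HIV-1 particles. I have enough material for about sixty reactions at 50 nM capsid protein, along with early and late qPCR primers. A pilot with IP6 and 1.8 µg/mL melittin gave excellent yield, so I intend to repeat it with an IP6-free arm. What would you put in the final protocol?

I would add a melittin series, since your pilot shows only that synthesis works. Below around 2.5 µg/mL, the IP6-free arm may approach the supplemented one, and your figure would understate the requirement. Incomplete membrane removal is the suspected reason, although the evidence is qualitative and needs checking with your particles.

Prepare duplicate reactions at 1, 2.5, 5, 10 and 20 µg/mL melittin, both with 40 µM IP6 and without. Add controls omitting melittin or dNTPs.

Keep 50 nM capsid protein throughout, in 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP, and 1.65 mM total ribonucleotides with equimolar magnesium. After 16 hours at 37°C, run both primer sets.

Plot R = (late copies with IP6)/(late copies without IP6) against dose. Mark R as a minimum wherever its denominator is at the no-dNTP background. Use your remaining material to replicate a condition where R is high and flat and supplemented DNA remains abundant. The likeliest candidate is 10 µg/mL.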